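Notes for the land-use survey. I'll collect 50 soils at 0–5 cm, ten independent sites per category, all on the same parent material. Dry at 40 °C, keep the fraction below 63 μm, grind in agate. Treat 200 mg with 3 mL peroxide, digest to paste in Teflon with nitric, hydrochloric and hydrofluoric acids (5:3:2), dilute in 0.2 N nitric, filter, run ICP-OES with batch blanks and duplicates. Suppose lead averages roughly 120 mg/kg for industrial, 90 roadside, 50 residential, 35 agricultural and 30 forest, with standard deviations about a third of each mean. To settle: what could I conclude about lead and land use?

My first question is whether the digestion could distort the pattern. Mixed-acid digestion with hydrofluoric acid was developed for powdered rocks and sediments, and it relies on fine particles, manageable organic content and an analyte that stays in the vessel. These ground soil fines fit well. Forest topsoil carries more organic matter, but peroxide and nitric acid address that, and lead is not volatile at these temperatures. Some could remain in resistant grains or fluoride residues, yet creating a fourfold contrast would require losing three quarters of the forest lead while recovering all the industrial lead. I would expect losses of roughly 10–20% at worst, mostly shared across one parent material. A certified soil would document recovery, which blanks and duplicates cannot do.

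Could the instrument struggle at the low end? Assuming a final volume of 25–50 mL, 30 mg/kg gives 0.12–0.24 mg/L, comfortably above typical ICP-OES detection limits of roughly 0.005–0.01 mg/L. Analytical scatter of several percent is small beside the 33% spread among sites.

With ten sites each, I get standard errors of about 13, 9, 5, 4 and 3 mg/kg, from industrial down to forest. The roadside–residential gap is about 3.7 standard errors of the difference, whereas industrial–roadside is only 1.9, residential–agricultural 2.3 and agricultural–forest 1.0.

I could therefore conclude that lead is clearly associated with land use. Industrial and roadside soils carry about four and three times the forest concentration, and both exceed residential and agricultural soils. Residential soil is intermediate and probably above forest, but I could not firmly rank every adjacent pair. Given the shared parent material, human input is the likeliest explanation, although these data would not identify its source or date. I would report the values as near-total lead in the fraction below 63 μm at 0–5 cm.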